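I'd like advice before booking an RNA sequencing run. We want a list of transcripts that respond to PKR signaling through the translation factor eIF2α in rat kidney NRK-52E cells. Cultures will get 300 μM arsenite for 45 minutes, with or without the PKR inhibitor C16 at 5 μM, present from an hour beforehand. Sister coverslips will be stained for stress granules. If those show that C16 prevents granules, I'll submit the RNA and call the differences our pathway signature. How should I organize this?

Most people would start by accepting granule-free coverslips as proof that the pathway is off. In NRK-52E cells, however, 5 μM C16 blocks granules while eIF2α phosphorylation stays just as high. It also sends the nuclear RNA-binding proteins HuR and TIA-1 into the cytoplasm. You could end up naming a signature after a signal that both samples share, so run a pilot first.

1. Prepare vehicle, C16 alone, arsenite alone and C16 plus arsenite, on the exact sequencing schedule.
2. Blot each for phosphorylated and total eIF2α. This measurement matters most, because it tells you whether the intended contrast exists.
3. Score granules on matching coverslips by staining endogenous YB-1, a mainly cytoplasmic protein that collects in them.
4. Stain HuR and divide its mean nuclear intensity by its mean cytoplasmic intensity. A ratio below the matching drug-free control means it has relocated.

If granules disappear with phosphorylation intact, drop the pathway label, wherever HuR sits. Your first options are a lower dose that still inhibits PKR or genetic depletion of PKR. Neither is a proven escape, so repeat the pilot on whichever you choose.

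If granules and phosphorylation both fall, confirm PKR's role genetically before naming the signature. If granules form normally, continue with your usual controls and record any HuR shift as a side effect. Sequence a comparison in which the blot shows that the signal really differs.

The scientist wrote back, "Do we actually know why the drug gets rid of the granules?"

"The cause is unsettled," the expert replied. "The proteins leaving the nucleus might keep untranslated mRNA soluble. Or C16 might alter granule proteins through other kinases, with the relocation just happening alongside. Your next move is the same either way. Hold the booking and run the pilot."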